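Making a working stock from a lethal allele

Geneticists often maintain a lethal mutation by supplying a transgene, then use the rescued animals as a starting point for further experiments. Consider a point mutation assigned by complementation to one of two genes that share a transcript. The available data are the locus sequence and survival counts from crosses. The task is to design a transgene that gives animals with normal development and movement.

Put both coding sequences into the transgene, intact and arranged as they are in the genome, unless measurements show that the allele spares the partner. Drive them with a promoter already known to rescue.

Omitting or disabling the partner seems a sensible way to avoid excess dosage, but it assumes that the mutant chromosome still supplies a normal amount. A lesion in a shared message can lower both products, even when they act independently. In Drosophila, moi^1 roughly halves dTgs1. Complementation can miss such a loss because staying alive may take less protein than developing and moving normally. How often other loci behave this way is uncertain.

To check, measure the partner on replicated westerns of control, mutant and rescued animals before the lethal stage. Divide each band by its loading control and then by the corresponding control ratio, so that 1 represents normal abundance. Score every emerging adult before discarding malformed ones, and run the intended assay alongside background-matched wild type. Test dosage separately, using zero, one and two transgene copies in wild type with matched insertion-site controls.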